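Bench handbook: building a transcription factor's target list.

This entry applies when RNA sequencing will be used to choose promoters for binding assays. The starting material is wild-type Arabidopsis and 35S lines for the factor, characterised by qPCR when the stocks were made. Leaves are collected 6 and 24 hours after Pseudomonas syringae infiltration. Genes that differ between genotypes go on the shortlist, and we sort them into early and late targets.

A 35S transgene may produce less, the same or more within a day of Pseudomonas infiltration, while the native gene may be induced enough to close the transcript gap. An apparently early-only target could therefore be a gene that stopped differing when the factor's excess vanished. Stock records cannot distinguish these explanations.

1. **Reserve powder from every sequenced sample.** The factor must be measured in the same infiltrated tissue, at the same hour, as its putative targets. Include 6 hours, since the onset of any change is unknown, and add a collection at 14 to 20 hours.
2. **Grow the full set of controls.** Wild type and two or more independent lines each need untreated, time-matched mock and infected samples. These separate infection from handling and insertion effects. Systemic targets require separate assays of distant leaves.
3. **Quantify the factor's RNA and protein.** Altered turnover can make them disagree. Use assays that recognise native and introduced forms together. Scale to references validated under infection, because a second 35S reporter could itself shift.
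4. **Divide infected transgenic by infected wild type at each hour.** This overexpression ratio is the most important number, because it shows whether the sequencing compared different amounts of the factor.
5. **Divide infected transgenic by mock transgenic.** This retention ratio gives the direction and size of the change in your material. You cannot borrow it, since labs obtain conflicting results for unknown reasons and evidence of decline is limited.
6. **Interpret the shortlist alongside these ratios.** Attribute differences to overexpression only where you verified it. If the protein excess is gone at 24 hours, mark late responses as unresolved, and do not exclude promoters from binding assays because of that harvest.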